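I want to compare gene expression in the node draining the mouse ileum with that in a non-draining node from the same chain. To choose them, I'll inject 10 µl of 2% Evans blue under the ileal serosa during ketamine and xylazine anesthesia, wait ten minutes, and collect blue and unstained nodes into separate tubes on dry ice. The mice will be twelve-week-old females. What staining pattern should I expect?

You are letting the edge of a stain define your experimental groups. That works only if the stain respects the boundary you care about. When it creeps into adjoining territory, unrelated samples join the positive group, and real differences between groups get diluted.

Counting the four small-intestinal nodes from proximal to distal, the ileum drains to the fourth. But 2% Evans blue spreads along the gut, lymphatics and nodes, so expect colour within minutes over a broader area than the segment really supplies. Your "draining" tube may contain bystander nodes, and an ileum-specific expression pattern could look weak or absent. Chicago blue at 2% has the same fault.

For a clean assignment, use black Chinese calligraphy ink, such as AMI. It stays by the injection and marks the node within seconds. Be particular when buying, because India ink and graphite stay local without visibly draining, and would leave you with nothing to select. You couldn't predict that from their carbon content, and the explanation hasn't been established.

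In a pilot mouse, expose the nodes and start recording. Hold a 29G needle horizontally, bevel up, and inject 10 µl of the ink as supplied to make a small subserosal pocket. It should stay compact while a lymphatic and node darken within a minute. Follow that vessel to its node, photograph at one minute, and let that position guide your collection.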